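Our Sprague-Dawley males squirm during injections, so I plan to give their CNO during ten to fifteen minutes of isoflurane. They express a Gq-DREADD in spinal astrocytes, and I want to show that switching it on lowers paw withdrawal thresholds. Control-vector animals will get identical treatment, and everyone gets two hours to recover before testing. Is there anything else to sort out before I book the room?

Yes, inject them awake, or you may erase the effect. Touch and movement during the first minutes of astrocyte activation appear to make pain synapses strengthen. Without that input they tend to weaken, so expect baseline thresholds even after full recovery. Identically anesthetized controls won't rescue this.

Habituate the rats to restraint over several days, inject intraperitoneally, and let them roam immediately, recording activity for 15 minutes. Compare changes from baseline between vectors. The evidence is limited, so if you keep an anesthetized group, run an awake-dosed positive control beside it.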